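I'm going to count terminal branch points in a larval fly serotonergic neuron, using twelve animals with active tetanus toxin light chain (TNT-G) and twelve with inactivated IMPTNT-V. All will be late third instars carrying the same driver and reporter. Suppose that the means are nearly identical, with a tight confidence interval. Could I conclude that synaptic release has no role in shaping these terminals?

Notice that both of your groups have had something done to them. Precision cannot reveal a change that treatment and control have in common, because subtraction removes it. People testing light-activated disinfectant coatings face a related trap: the uncoated plastic takes bacteria out of suspension, probably by adhesion, and using it as zero makes the killing look weaker.

Your zero is IMPTNT-V. If it shifts the terminals as TNT-G does, you would dismiss a small, real change. Matching means could say either that neither construct acted or that both did.

So no, you couldn't. IMPTNT-V can itself alter branching slightly and may retain some toxin activity, though the evidence is sparse. Rear twelve reporter-only larvae alongside, with the same driver and background, and calculate intervals for all three pairwise differences. If they all exclude changes that matter, report no appreciable effect of the toxin. If both toxin lines move together, report that branching changed and that the cause is unresolved.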